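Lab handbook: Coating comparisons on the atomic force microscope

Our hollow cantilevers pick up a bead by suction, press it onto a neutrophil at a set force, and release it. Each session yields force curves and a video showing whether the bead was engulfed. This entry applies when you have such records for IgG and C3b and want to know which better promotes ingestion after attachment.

1. Rank coatings in shaken suspensions, because placing beads can overrate weak opsonins. This is known for micropipettes, so check cantilever counts against suspension results.
2. Use Atto647-oligonucleotide beads with equal, subsaturating coatings, since plateaus mask differences.
3. Ice the samples and add complementary quencher strand to half of each, so that only engulfed beads stay bright there.
4. Compute (Q/U − r)/(1 − r) per donor to estimate the fraction ingested. Q/U is quenched over unquenched mean fluorescence of all neutrophils, after background subtraction. The corresponding free-bead ratio, r, corrects for incomplete quenching.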